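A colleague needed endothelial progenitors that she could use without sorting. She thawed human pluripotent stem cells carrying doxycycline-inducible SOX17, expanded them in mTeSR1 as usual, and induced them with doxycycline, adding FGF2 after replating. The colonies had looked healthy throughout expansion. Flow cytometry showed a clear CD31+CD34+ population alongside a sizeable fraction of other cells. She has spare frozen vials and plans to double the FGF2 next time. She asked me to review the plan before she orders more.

I would change how she grows the cells before changing how she induces them. The maintenance medium affects how completely SOX17 and FGF2 convert a culture. Without adaptation to albumin-free E8, purity can stall near 60%, whereas several passages in E8 can bring it to around 90%. Extra FGF2 is unlikely to recover that difference, because its benefit levels off near 25 ng/mL.

I recommend the following procedure.

1. Thaw a vial with overnight Y-27632, allowing recovery in mTeSR1 if needed.
2. Move the cells into E8 and keep them there for several passages before banking or inducing. Three is a sensible start, though the minimum is unknown. Keep a sister culture in mTeSR1.
3. On day 0, switch both cultures to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Continue doxycycline for at least four to five days.
4. On day 2, dissociate and replate at lower density, which strongly helps conversion.
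5. Supply 25–50 ng/mL FGF2 from day 2 until harvest. VEGF and EGF are poor substitutes.
6. On matching days from 5 to 8, measure CD31/CD34 co-staining and VE-cadherin, then choose the harvest day. Include controls without doxycycline and without FGF2. CD31 is essential because the other two markers also appear in incompletely converted cells.
7. For longer culture, use EGM-2 with SB431542, and expect CD34 to fade as the cells mature. Check acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

The sister culture matters because evidence for the E8 advantage is limited to one embryonic line in one laboratory, and her line may gain less. Albumin is only a possible explanation, since the media differ in other ways. If her E8 culture converts better under identical induction, she should bank it and start future runs from those vials.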